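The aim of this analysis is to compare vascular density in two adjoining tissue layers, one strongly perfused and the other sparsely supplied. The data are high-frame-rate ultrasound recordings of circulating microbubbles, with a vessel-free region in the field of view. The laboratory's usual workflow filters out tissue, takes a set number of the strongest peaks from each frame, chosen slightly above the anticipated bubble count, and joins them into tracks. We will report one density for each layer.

The first stage tests whether peak selection removes the sparse layer. Each recording will be processed twice, differing only in whether the detection quota applies. A quota ranks all peaks by brightness, including spurious ones, so even a generous quota can yield a beautiful dense layer and a density of zero next door. Vessels that appear only without it, and are more coherent than anything in the vessel-free region, will count as processing losses. The competition between peaks is an inferred explanation, which is why we test the effect directly.

The second stage produces the measurements, since unrestricted detection on noisy frames inflates density. After motion correction and singular value filtering, we will subtract the vessel-free region's intensity standard deviation throughout and separate the two flow directions. Gaussian localization will start with a 3 × 3 pixel kernel and no quota that frames regularly fill. Tracks shorter than 10 consecutive frames will be dropped.

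We will accept maps with distinct layers, little background and plausible unforced counts. A layer that remains missing will be reported as not reconstructed, pending checks of filtering, plane, sensitivity and perfusion.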